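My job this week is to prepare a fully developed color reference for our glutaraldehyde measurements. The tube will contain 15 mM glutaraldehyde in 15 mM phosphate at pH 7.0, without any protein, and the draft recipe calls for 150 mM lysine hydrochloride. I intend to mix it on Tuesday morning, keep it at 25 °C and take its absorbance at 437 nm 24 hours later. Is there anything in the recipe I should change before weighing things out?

That's a lot of lysine hydrochloride, which would bother me if I were racing to stop a reaction. Its salt holds back the color, so in this solution 150 mM develops more slowly than 50 mM. But all I want from this tube is where it ends up after a day, and anything from 100 to 200 mM finishes at practically the same absorbance. The slow start costs me nothing. I'll keep 150 mM, set the stock to pH 7.0, and use Wednesday's baseline-corrected reading as my reference.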